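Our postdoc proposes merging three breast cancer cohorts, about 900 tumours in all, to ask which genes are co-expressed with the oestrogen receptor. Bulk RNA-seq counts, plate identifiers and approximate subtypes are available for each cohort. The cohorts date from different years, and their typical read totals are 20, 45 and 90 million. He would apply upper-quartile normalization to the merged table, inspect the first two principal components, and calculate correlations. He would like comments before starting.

Correct the merged counts with RUV-III and pseudo-replicates before calculating any correlation. Many genes' counts in tumours are not proportional to library size, so upper-quartile scaling leaves some trends and introduces others. Cohorts pooled across such different depths show false associations and miss real ones, and two clean principal components don't rule that out.

Start with log raw counts and control genes that reflect unwanted variation but little biology. Most importantly, average each subtype within every plate holding at least two or three such tumours, and declare those averages replicates across plates and cohorts. Approximate subtypes are sufficient, provided they span batches. RUV-III then estimates library-size and batch variation together and subtracts it gene by gene.

Purity variation will remain unless targeted. If it is unwanted, also pair the averages of each subtype's three purest and three least pure tumours across the merged set.

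Pick the number of factors so that genes' Spearman correlations with raw library size shrink while known subtype differences persist. With that revision, he should go ahead.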